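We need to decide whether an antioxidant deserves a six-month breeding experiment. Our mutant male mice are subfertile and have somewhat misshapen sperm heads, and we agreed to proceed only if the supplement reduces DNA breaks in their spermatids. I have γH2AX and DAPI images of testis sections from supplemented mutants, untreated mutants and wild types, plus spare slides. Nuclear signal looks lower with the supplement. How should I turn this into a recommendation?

Your recommendation depends on whether the lost signal came from chromatin. Anti-γH2AX may also label the developing acrosome, which is close enough to fall within a DAPI outline. A change in acrosome shape or in the stages sampled could then pass for protection. This cross-reaction has not been established, and some labs find no such signal in round spermatids, so test it on your spare slides. No-primary controls and bright sex bodies cannot answer the question.

1. Stain for γH2AX with DAPI and peanut agglutinin at about 5 µg/mL. Choose well-separated dyes, image sequentially, and check bleed-through on single stains.
2. Take confocal stacks about 0.3 µm apart, and work from single planes and orthogonal views.
3. Make the deciding check in wild types: at each stage, does γH2AX follow the acrosomal granule, cap or ridge? Look closely at VIII and X–XI.
4. For stages without overlap, score the whole DAPI mask. For those with overlap, dilate the acrosome mask by your measured optical blur, which is larger axially, and subtract it.
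5. Count a round spermatid as positive only for a focus inside that region. Begin at twice nucleoplasmic background across two planes, calibrating on untreated and irradiated tissue. Mark inseparable cells unscorable.
6. For elongating spermatids, take the region's mean intensity minus background. Match steps carefully, since normal remodeling generates real γH2AX at roughly steps 9–12.
7. If you masked, calculate each animal's result unmasked, masked and with a wider margin. Report excluded volume and unscorable cells by group.
8. Masked or not, verify any reduction with an independent γH2AX antibody and TUNEL or comet. If you can obtain H2AX-null tissue, staining that persists there is nonspecific.

Recommend breeding if the reduction survives these checks. If it vanishes on masking, it may be acrosomal, and these images do not meet your criterion.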